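Screening GH3-like enzymes for amino acid acylation

A GH3-like enzyme that uses free fatty acids can make nothing detectable in living E. coli yet be clearly active in supplemented lysate, so screening cellular lipids can discard the right gene. The 3-hydroxy acid implied by the mature lipid can also mislead, giving a far weaker signal than myristate, palmitate or stearate.

Both effects occur with the ornithine-acylating OlsH of Singulisphaera acidiphila, although the negative result in cells is thinly documented. Strong activity in lysate requires added fatty acid, ATP and Mg²⁺. Living E. coli cells possibly contain too little free fatty acid, or their product may be lost or escape detection. The weak hydroxy-acid signal may reflect delivery or extraction as well as enzyme preference.

In general, a host may not supply an enzyme's substrates, so a negative in cells cannot rule out activity. Homologues may behave differently, and their fatty acid and amino acid preferences shouldn't be assumed. By default, assay lysate with both palmitate and the expected hydroxy acid before rejecting a candidate. This reveals activity that cells can hide, at the cost of a few extra reactions.

Prepare extracts of the expression strain and an empty-vector control at 1.5 mg/mL protein. For each acid separately, dry 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100, then sonicate in 10 µL of 1 M Tris at pH 7.9 for 20 minutes. Make this up to a 200 µL reaction containing 100 µL extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine, or the expected amino acid in labelled form. For more OlsH activity, raise both ATP and MgCl₂ to 10 mM. Incubate for 30 minutes at 30 °C, extract by the Bligh–Dyer method and detect labelled lipid by thin-layer chromatography.

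Workable ways to confirm a hit are LC-MS of pooled unlabelled reactions and deletion of the gene in its native organism. To reconstitute mature ornithine lipid, run the reaction with 3-hydroxypalmitate, then add lysate containing the partner O-acyltransferase for another 30 minutes. Here the hydroxy acid is essential, because the second chain attaches to its hydroxyl. A strong palmitate signal does not identify the natural substrate.

Screening in living E. coli remains appropriate for OlsF-type synthases, and for any candidate that gives an identified product there that the control lacks. If only lysate gives product, screen in lysate, using whichever acid gives the stronger signal. If both acids give nothing, check soluble expression, try other substrates and run a known active enzyme before rejecting the gene.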